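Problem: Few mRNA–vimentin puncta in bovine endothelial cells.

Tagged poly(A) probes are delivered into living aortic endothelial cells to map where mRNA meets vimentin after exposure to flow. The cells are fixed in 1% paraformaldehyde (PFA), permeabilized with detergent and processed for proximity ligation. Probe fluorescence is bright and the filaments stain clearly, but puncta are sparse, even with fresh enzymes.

Suspect the fixation. PFA can lower RNA–vimentin ligation signal while leaving staining intact, and cytoskeletal buffer does not rescue it. Your probes hybridized in living cells, so fix to suit the protein. Use methanol for 10 minutes and acetone for 2 minutes, conventionally at −20 °C, then wash three times in PBS. Probe signal should be retained. The evidence covers one antibody and cell line, so run both fixations on your endothelial cells. Judge them by puncta per RNA probe volume against untagged-probe controls, and check that probe volume holds steady.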